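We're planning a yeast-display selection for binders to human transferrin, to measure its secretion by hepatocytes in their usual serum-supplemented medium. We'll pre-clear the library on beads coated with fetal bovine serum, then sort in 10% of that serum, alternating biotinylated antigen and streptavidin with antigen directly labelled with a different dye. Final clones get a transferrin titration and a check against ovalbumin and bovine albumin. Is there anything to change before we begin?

Most people would ask about streptavidin or dye binders, but alternating the labels selects against those. My concern is that your background mixture includes a cousin of the antigen, and you are taking its competition on trust. Clones that see both cousins can persist through negative selection. Nobody is sure why, although the cousin may be partly hidden in the mixture, or shaped differently after purification.

Bovine serum carries bovine transferrin. Neither of your control proteins resembles it, so a clone that binds both species' transferrins would pass. In culture medium, the bovine protein could then add signal or occupy the binder, depending on your assay format, and you would misjudge secretion. This kind of escape can occur with phage selected on lysozyme in milk, where binders may hold α-lactalbumin as tightly as the target. For yeast in serum it is a suspicion, which a titration will settle.

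Don't count the serum steps as proof that serum binders are gone. Put purified bovine transferrin at the head of your panel, with iron loading matched to the human protein. After each round, compare binding to target beads and serum-only beads, and take substantial background as further reason for concern. Titrate both transferrins in the same format, starting with twofold steps from about 0.08 to 10 µM and extending downward if binding saturates. Include the parent scaffold, and rank clones by Kd(bovine)/Kd(human). If the ratios sit near one, try a different blocker with counter-selection on purified bovine transferrin, and repeat the titrations.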